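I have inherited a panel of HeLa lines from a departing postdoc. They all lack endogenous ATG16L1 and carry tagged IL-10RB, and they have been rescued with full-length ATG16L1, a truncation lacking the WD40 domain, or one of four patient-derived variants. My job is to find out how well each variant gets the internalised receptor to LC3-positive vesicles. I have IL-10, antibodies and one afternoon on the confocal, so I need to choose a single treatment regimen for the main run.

The receptor here is IL-10RB, which shows hardly any overlap with LC3 when cells receive only IL-10. It probably passes through too quickly to be caught in fixed cells. Ligand alone would leave my whole panel near background, so my one regimen will be bafilomycin A1 followed by IL-10.

I hesitate briefly, because bafilomycin shuts down V-ATPase-driven LC3 lipidation, and that process needs WD40 too. But I cannot infer drug sensitivity from a domain requirement. For this receptor, the drug makes overlap substantial with full-length protein while the truncation stays lower.

I will first check whether the lines express LC3B stably at matched levels, since the assay is only established with ectopic LC3B. All six then get 100 nM bafilomycin in complete medium for two hours. Surface labelling comes next, on ice and still in drug. I will start uptake with warm medium holding bafilomycin and 50 ng/ml IL-10, stop at 30 minutes with 100% methanol at −20°C for five minutes, and stain for LC3.

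For each cell, I want the number of receptor vesicles carrying LC3 over the number of receptor vesicles altogether. That denominator gets its own plot, because losing WD40 reduces early vesicle counts even under the drug. Autophagosomes will pile up as well, so I will measure accidental overlap by offsetting one channel, and fit in a drug-only coverslip if I can. Each variant's score is (variant − truncation)/(full-length − truncation).

Support for the timing is thin, and sensitivity to mild variants is unknown. Before the main run, I should try the two controls and take the shortest exposure that clearly tells them apart. Without that gap, I will rank nothing. Even with it, I cannot claim that the receptor's own membrane carries lipidated LC3.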